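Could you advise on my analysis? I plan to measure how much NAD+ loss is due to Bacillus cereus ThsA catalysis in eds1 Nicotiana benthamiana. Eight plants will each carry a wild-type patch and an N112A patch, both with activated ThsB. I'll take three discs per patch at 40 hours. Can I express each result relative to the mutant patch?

Dividing by a mutant makes every result depend on what that mutation really does, so I checked which one you chose. Trouble arises when the altered part has an additional role that moves the readout. ThsA's signal-sensing SLOG domain appears also to damp the enzyme, and pocket mutants such as R371A deplete NAD+ on their own. Such a denominator would shrink your apparent effect.

N112A, however, disables catalysis itself and leaves the pocket unmutated. It is the appropriate negative control for NADase activity in these leaves, which is exactly what your question requires.

Go ahead as planned. Average the three discs from each patch, calculate the ratio of wild type to N112A within each plant, and analyse the eight log ratios as your biological replicates, reporting their mean with a confidence interval.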